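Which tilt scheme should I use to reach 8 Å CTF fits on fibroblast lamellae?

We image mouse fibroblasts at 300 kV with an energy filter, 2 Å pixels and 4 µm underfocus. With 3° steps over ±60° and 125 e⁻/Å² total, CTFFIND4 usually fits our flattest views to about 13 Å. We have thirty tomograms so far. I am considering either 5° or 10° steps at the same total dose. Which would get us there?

Probably neither will. With n = 120/increment + 1, you would have 25 images at 5 e⁻/Å² or 13 at nearly 10 e⁻/Å². Up to about 9 e⁻/Å², stronger untilted images score higher but fit to much the same resolution. Meanwhile, the wider gaps would worsen patch tracking and template matching. Stay at 3°.

Look at your milling instead, because fit resolution follows local thickness, possibly through the spread of defocus within the slab.

Measure thickness in all thirty tomograms. For each, take the view at zero tilt to the lamella plane and note resolution and score separately. Plot resolution against thickness, find what corresponds to 8 Å, and polish to that or target thinner patches. If none of your points gets close, try 180 nm or less as a first attempt and extend the plot.

The trend is correlational, so 8 Å is not assured. Check the achieved thickness and the fit limit on the new lamellae, and match thickness before crediting any difference to dose.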